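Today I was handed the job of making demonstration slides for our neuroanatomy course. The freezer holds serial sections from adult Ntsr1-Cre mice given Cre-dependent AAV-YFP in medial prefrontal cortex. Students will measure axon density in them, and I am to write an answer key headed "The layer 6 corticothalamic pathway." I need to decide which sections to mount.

That heading assumes the line behaves as it does in motor cortex, but prefrontal findings conflict between labs. I might have mostly layer 6 corticothalamic cells with a scattering in layer 5, as in a line listed as GN209. I might instead have a few accumbens-projecting layer 5a cells and none in layer 6, as in GN220. I'll look up our founder, though its role is untested, so the sections must decide. I'll stain for YFP, calbindin, Ctip2 and FoxP2, count somata by layer, and image accumbens alongside thalamus before writing the key.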